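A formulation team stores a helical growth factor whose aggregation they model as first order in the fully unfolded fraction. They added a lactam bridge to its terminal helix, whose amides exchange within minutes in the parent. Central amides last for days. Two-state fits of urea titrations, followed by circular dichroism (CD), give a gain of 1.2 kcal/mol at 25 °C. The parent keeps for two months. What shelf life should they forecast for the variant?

The bridge sits in a helix that opens long before the core does.

**1. Why not multiply two months by exp(1.2/0.593), giving fifteen?**

The model needs the global stability gain. CD counts every helix, so anchoring a loose one can shift a smooth titration while barely changing complete unfolding. Fifteen months is a likely ceiling within this model. Provisionally, plan on little more than two.

**2. Which measurement supplies the right multiplier?**

Measure hydrogen exchange at the most protected amides of both proteins under matched conditions, aiming for 5% precision. When reclosing outpaces chemical exchange (EX2) and intrinsic rates match, the multiplier is k_parent/k_variant. Expect a value near one, with larger effects possible beside the bridge. Evidence for such gaps is limited, so measure the ratio instead of applying a standard discount.

**3. Would a ratio near one make the bridge useless?**

No. Local stabilization can hinder proteolysis or aggregation through partly folded states, which the model omits. Test storage directly before assigning a shelf life.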